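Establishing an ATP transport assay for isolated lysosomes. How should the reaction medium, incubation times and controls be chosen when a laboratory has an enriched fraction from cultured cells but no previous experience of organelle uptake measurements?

Start with radiolabelled ATP and rapid filtration in an isotonic medium, and let a pilot time course set the incubation. The main challenge is separating lysosomal uptake from surface binding and from mitochondria, whose ATP carrier can dominate even in an enriched fraction.

A reasonable medium is 250 mM sucrose, 20 mM HEPES-KOH at pH 7.2, 10 mM KCl, 2 mM magnesium acetate and 1 mM neutralised ATP. This supports the proton pump while retaining a membrane potential. Use about 1 µCi of tritiated ATP and 20 to 50 µg of protein per 100 µl. Prepare lysosomes fresh, since freezing ruptures them, and aim for at least 80% hexosaminidase latency, measured with and without Triton.

Sample in triplicate at 0, 0.5, 1, 2, 5, 10 and 20 minutes at 30 °C. Stop with 3 ml of ice-cold sucrose buffer, filter through prewetted 0.45 µm nitrocellulose under gentle vacuum, and wash twice. For routine work, choose the longest time that is still linear, and confirm that doubling the protein doubles the signal.

These controls matter most:

- Samples kept on ice and filters without protein measure background binding.
- Hypotonically lysed samples show whether the signal needs an intact compartment.
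- Carboxyatractyloside at 5 to 10 µM blocks the mitochondrial carrier. Include it routinely if it removes much signal.
- Bafilomycin at 100 nM, added ten minutes early and compared with vehicle, tests pump dependence. Existing gradients can persist, so also try 5 µM FCCP.
- Unlabelled MgATP at 10 mM tests saturability.

Lysosomal fractions hydrolyse ATP readily, so check the medium and retained label by TLC to ensure you are not measuring adenosine uptake. If filtration damages the organelles, use Sephadex G-50 spin columns. If mitochondrial background remains high, purify further by density gradient or magnetic isolation after iron dextran loading.

Practise first on spare material until stopping and washing take under 20 seconds and replicates agree within about 15%.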